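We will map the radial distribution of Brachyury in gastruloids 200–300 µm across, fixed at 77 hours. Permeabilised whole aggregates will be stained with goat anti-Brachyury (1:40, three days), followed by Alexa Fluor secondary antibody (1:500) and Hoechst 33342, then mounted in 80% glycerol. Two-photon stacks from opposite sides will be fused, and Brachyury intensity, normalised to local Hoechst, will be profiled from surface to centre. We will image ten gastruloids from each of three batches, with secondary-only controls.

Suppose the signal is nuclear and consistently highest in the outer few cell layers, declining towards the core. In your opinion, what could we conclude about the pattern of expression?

My first thought is that a bright rim is also what poor antibody penetration would produce, and dividing by Hoechst would not correct it, because the small dye enters much more easily. For that to explain the pattern, though, antibody would have to remain scarce just 100–150 µm from the surface. With a rough diffusion coefficient of 1–10 µm²/s in permeabilised tissue, I estimate that covering this distance takes hours at most. Binding slows the advancing front, but Brachyury is a transcription factor of modest abundance, and three days at 1:40 provides generous time and supply. The secondary faces the same short path, so with a customary overnight or longer incubation I would expect it to reach the core too. Penetration seems unlikely to be the main cause.

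I also wonder whether the centre simply looks dimmer because light is lost with depth. Glycerol clearing, two-photon excitation and opposing views all reduce that loss, and local Hoechst normalisation corrects much of what remains. The correction is imperfect because attenuation depends on wavelength, but blue Hoechst emission generally suffers more than that of a green or red Alexa dye. This would tend to raise the ratio in the core, working against the observed gradient. Meanwhile, nuclear localisation and clean secondary-only controls would argue against nonspecific coating of the surface.

I would conclude that Brachyury protein is most likely truly enriched in the outer few cell layers at 77 hours and declines towards the core. I would treat the exact steepness as semi-quantitative, and use individual nuclei to distinguish more positive cells from more protein per cell. Staining cut sections would provide independent confirmation, but the design already supports peripheral enrichment.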